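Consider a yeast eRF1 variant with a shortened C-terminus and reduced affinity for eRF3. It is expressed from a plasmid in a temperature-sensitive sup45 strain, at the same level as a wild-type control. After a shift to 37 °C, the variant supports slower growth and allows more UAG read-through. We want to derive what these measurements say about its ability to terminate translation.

Blaming the whole difference on the variant could understate its function, because inactivated host eRF1 may still capture eRF3.

Let P, M and R be free eRF3, variant and resident concentrations, with dissociation constants Km and Kr. At equilibrium, the complexes have concentrations PM/Km and PR/Kr. The variant's share of bound eRF3 is therefore

(M/Km)/(M/Km + R/Kr).

With equal free concentrations and equal affinities, this is one half. Tenfold weaker binding makes it one eleventh. Setting R to zero makes it one, and enough complex may then form.

So remove R experimentally. Repress chromosomal SUP45 with a doxycycline-controlled promoter, and verify loss on a blot resolving both proteins. Using unchanged constructs, remeasure growth and read-through at 37 °C. Recovery unique to weak binders suggests competition, while any remaining defect is intrinsic.

The model omits self-assembly, through which resident subunits can mask defects, so good complementation by an oligomeric protein also needs retesting. Experimental support is limited and mixed, and only comparing hosts establishes the bias for your variant.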